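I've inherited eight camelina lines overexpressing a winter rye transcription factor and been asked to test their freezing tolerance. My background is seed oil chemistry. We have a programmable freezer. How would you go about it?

I'd measure whole-plant survival across several temperatures and compare LT50, the temperature that kills half. Confirm the lines are homozygous and expressing, then pilot with the parent to find the range. Check expression by qPCR in both warm and chilled plants, using cold-stable reference genes, since stress can sometimes lower even a constitutively driven transcript and hide a benefit.

- Test three-week-old plants both unacclimated and after two weeks at 4 °C, since acclimation can mask the transgene's effect.
- Hold evenly watered pots at −2 °C for a few hours, adding ice chips to prevent supercooling.
- Cool at 1 to 2 °C per hour, removing batches every 2 °C from −4 to −16 °C.
- Thaw overnight at 4 °C and score regrowth after two weeks.

Use about ten plants per line and temperature over three runs, randomised with the parent, and log temperature at plant height. If space is tight, shortlist lines by electrolyte leakage from frozen leaf discs.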